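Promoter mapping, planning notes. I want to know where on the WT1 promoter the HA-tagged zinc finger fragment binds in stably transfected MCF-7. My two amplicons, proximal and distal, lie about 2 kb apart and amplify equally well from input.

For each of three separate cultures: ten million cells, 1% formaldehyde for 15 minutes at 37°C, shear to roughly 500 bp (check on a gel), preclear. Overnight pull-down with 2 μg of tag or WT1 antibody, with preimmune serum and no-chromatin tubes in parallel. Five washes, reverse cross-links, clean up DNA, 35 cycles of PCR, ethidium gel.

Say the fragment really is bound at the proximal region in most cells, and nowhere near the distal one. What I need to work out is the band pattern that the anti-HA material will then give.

Let's follow one fragment molecule sitting on the proximal promoter. It comes and goes in the living cell, but formaldehyde enters quickly and traps some of the bound molecules. Fifteen minutes at 37°C is fairly firm fixation, yet the HA tag has no lysines and should remain recognisable. The cross-links then hold through shearing, the cold overnight incubation and the washes.

Could our molecule bring the distal site along? It would need an unbroken stretch of about 2 kb, four times our typical length. Such pieces should be a small minority if the gel shows no substantial high-molecular-weight tail, so we expect little carry-over.

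Now we follow a distal piece with no fragment attached. It may stick to a bead, and 35 cycles can make even a few dozen copies visible. To erase the contrast, though, that background must approach the specific recovery or drive both reactions to plateau. As rough estimates, a well-occupied site might return 1% of input, against a few hundredths of a percent after preclearing and five washes. That is about a five-cycle head start. Late cycles will compress the difference, but proximal should still be brighter, and the preimmune tube shows us the background.

So we expect the anti-HA material to give a strong proximal band and a faint or absent distal band, near the preimmune level. Input should give both bands, and the no-chromatin tube neither. If the preimmune bands are bright, we dilute the template or use fewer cycles. This pattern places binding within several hundred base pairs of the proximal amplicon.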